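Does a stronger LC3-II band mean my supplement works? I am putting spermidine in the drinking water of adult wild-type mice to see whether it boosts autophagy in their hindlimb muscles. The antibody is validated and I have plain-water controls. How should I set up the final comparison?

A stronger band could also mean stalled clearance. Give each group colchicine (0.4 mg/kg intraperitoneally) or vehicle at 0 and 24 hours, harvest at 48, and compare the colchicine-minus-vehicle differences in normalized LC3-II.

Fed mice usually show a rise, but labs disagree, so confirm it in your fed controls first. If that fails, or you want induced flux, add arms fasted during dosing, with explicit approval, water, close monitoring and the shortest workable fast. Those arms cannot settle basal flux. Don't increase the colchicine, since 0.6 mg/kg can kill.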